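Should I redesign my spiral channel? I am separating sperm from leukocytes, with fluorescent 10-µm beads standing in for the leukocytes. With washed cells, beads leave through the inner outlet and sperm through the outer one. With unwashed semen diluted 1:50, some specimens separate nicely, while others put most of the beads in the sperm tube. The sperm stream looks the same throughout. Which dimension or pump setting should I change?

Leave both alone for now, and check how the liquefied specimens drip from a pipette. A thread up to 2 cm means low viscosity, 2-4 cm is intermediate, and anything longer is high. The last two grades can drive beads outward without disturbing sperm, even at 1:50. The suspected cause is gel-like material that survives dilution and gathers at the inner wall.

Rerun the outer fraction, throwing away the inner fraction each time. This may look hopeless, since repeating your first result would leave plenty of beads. However, the opening pass or two mostly prepare the fluid, after which removal can improve sharply. Total carryover is c1 × c2 × … × cn, where each c is the separately measured fraction of beads retained in that pass.

Budget for four passes, which reduce 50 mL to about 3 mL, and keep your dead volume below that. Track bead counts, sperm counts and bead position until purity is adequate. Prewash or dilute more if inward focusing never returns. Support for this approach is limited and bead-based, so check real leukocytes too.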